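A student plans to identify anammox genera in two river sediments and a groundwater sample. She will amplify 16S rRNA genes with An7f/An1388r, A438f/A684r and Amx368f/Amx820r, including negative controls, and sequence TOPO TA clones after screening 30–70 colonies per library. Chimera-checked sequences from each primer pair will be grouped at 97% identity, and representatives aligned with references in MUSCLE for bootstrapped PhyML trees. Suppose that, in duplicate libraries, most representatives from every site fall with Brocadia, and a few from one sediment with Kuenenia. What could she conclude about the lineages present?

Grouping at 97% identity could merge closely related anammox species, leaving one representative to stand for several. To alter a genus-level answer, however, it would have to merge Brocadia with Kuenenia or another genus. These genera generally differ by roughly 5% or more across the 16S gene, so that is unlikely. The margin is less dependable for the A438f/A684r product of about 250 bases, but the longer amplicons cover that region and provide a check. A tighter threshold would mostly add twigs within the same clusters.

Primer preference and library size matter more for what goes undetected. Amx820r favours Brocadia and Kuenenia, so that pair alone would be poor evidence against Scalindua, although the other two pairs broaden the coverage. A lineage making up 2% of the amplicons would be missed roughly a quarter to half of the time in a library of 30–70 clones. Neither limitation would create the sequences actually recovered, and their recurrence in duplicate libraries with clean negatives supports them.

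Provided the representatives fall within well-supported reference clades, she could conclude that Brocadia-related anammox bacteria occur at all three sites and dominate the recovered sequence types, and that Kuenenia-related bacteria also occur in one sediment. The 97% grouping is adequate for that conclusion. She should describe Kuenenia as undetected at the other sites, and avoid treating the libraries as species identifications, exact community proportions or measurements of anammox activity.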